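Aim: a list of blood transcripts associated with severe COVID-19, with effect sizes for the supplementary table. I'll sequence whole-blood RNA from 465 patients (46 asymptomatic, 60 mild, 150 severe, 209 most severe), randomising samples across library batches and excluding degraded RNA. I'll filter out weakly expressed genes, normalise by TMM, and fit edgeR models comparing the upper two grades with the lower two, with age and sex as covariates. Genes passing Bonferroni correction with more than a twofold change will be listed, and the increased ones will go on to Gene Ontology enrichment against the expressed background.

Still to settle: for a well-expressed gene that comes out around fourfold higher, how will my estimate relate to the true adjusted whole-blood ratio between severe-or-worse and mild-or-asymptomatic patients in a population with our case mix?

Selecting genes by significance and fold change can inflate their estimates, but mainly near the threshold. With 359 versus 106 patients and a rough between-patient standard deviation of 1 to 1.5 log2 units, the standard error is about 0.11 to 0.17. A fourfold change lies six or more standard errors above the twofold cutoff and far beyond Bonferroni significance, so selection adds almost no bias.

Pooling grades could conceal a gradient, and another dividing line would give another ratio. However, the stated target uses this same division and case mix, so pooling introduces no error relative to it.

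Handling would matter if it affected the groups differently. Stabilising reagent lyses cells, tubes and columns lose some RNA, globin or ribosomal depletion removes some unintended transcripts, and PCR favours certain sequences. For a given gene, these effects largely cancel in the ratio, helped by randomised batches and exclusion of degraded RNA. TMM then absorbs most scaling differences, including those from residual globin. Widespread expression shifts could leave a modest offset, but nothing here suggests one approaching fourfold. Altered cell proportions are part of the whole-blood difference being estimated.

The estimate should therefore be close to the true adjusted ratio, with little systematic inflation. An observed fourfold increase would have a rough 95% interval of 3.2 to 5, wider for very heterogeneous genes. It can be tabulated as it stands, labelled as relative whole-blood transcript abundance adjusted for age and sex.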